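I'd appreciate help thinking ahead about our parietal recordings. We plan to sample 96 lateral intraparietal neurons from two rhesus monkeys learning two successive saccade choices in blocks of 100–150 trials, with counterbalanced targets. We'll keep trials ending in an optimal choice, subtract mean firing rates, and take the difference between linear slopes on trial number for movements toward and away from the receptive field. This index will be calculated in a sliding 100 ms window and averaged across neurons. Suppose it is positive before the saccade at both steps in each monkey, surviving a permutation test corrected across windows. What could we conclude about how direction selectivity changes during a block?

The obvious reading is that direction selectivity grows over the block at both steps. The slope for movements toward the field minus the slope for movements away estimates how their firing difference changes with trial number. A positive index means that this difference shifts increasingly in favour of the receptive field before the saccade.

What might undo that is the use of straight lines for changes that probably aren't linear. Selectivity could rise quickly and level off at one step while climbing steadily at the other. The two would yield different slopes even if their total change were identical, and an early rise could look like weaker learning. That would matter if you were ranking the steps by how much or how fast they change.

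Your result, however, rests only on the sign of the index at each step. A steady climb, a saturating rise and an abrupt upward jump all give a positive slope, while fitting a line to constant selectivity gives no systematic trend. The approximation can understate an increase, but it has no reason to manufacture one here.

The rest of the design supports that reading. Drift that adds equally to both directions cancels in the subtraction, and removing the mean leaves the slopes unchanged. Keeping optimal choices means you aren't simply tracking a falling proportion of errors, counterbalancing guards against a fixed target preference, and the corrected test accounts for searching across windows. The index does leave open whether firing rises for toward movements, falls for away movements, or both, which the two component slopes will tell you.

So the straightforward conclusion holds. In both monkeys and at both steps, presaccadic selectivity for the chosen direction strengthens, on average across neurons, as the block proceeds, consistent with a representation that develops with learning.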